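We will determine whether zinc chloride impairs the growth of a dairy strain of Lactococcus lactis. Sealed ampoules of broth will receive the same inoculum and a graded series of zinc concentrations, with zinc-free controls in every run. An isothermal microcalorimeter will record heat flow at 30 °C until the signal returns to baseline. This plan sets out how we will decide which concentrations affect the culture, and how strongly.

The primary outcomes will be maximal rate and apparent nutrient affinity in every metabolic phase. Early growth rate will be secondary, because it misses later phases and can stay constant when these two parameters offset each other.

We will plot heat flow P against cumulative heat H and delimit phases by peaks and shoulders. H will remain cumulative throughout. Omitting transitions and late tails, we will fit each segment separately to

P = r0·H·(H0 − H)/(H0 − H + Hf),

where r0 is the maximal rate, H0 is the extrapolated heat at nutrient exhaustion, and Hf is the half-saturation constant, which rises as affinity falls.

For each phase and dose, we will report x = Hf,control/(Hf,control + Hf,dose) and y = x·r0,dose/r0,control. Displacement from the control at (0.5, 0.5) will measure the effect. A horizontal shift will count as a compensated effect.

We will flag fits whose residual standard deviation exceeds about 1.5% of peak power and test stability by varying the fitting range. Phases peaking near or before H0/2 will be reported as unresolved. We will infer no mechanism from affinity changes.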